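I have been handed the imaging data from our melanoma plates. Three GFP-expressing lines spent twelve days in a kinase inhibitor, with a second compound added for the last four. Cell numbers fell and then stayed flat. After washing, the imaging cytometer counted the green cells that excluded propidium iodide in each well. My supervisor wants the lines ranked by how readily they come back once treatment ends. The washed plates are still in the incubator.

These counts arise whenever a cell keeps an intact membrane and some GFP. An arrested cell can keep both and never divide again, while a few competent cells, barely detectable, can refill a well. My brightest line could therefore be the worst at recovering, and I cannot assume that it merely needs time.

I need to measure regrowth itself. For every line, dose and schedule, I will follow independently treated wells in drug-free medium, including wells given only the kinase inhibitor. I will fix a deadline now, image weekly, and call a well positive when its cells multiply and survive passage. My estimate is p = regrown wells / wells followed, with a binomial interval. I will rank on p and leave the order open where the data cannot separate the lines.

Absolute stained counts will go alongside, since ratios to controls hide baseline differences. I should confirm that the controls regrow, keep negative wells past the deadline, and report them as showing no regrowth by that day. I have no trustworthy rates for these lines, so the plates must supply them.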